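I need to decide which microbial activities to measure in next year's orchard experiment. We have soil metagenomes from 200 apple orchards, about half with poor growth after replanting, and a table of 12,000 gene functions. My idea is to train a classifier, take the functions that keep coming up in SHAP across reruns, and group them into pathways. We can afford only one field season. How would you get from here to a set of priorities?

Base the recurring list on Gini importance averaged over about 20 random forests per split. Your pathway priorities depend entirely on that list, and a function drops off it by failing just once. SHAP tends to yield less overlap, sometimes none, even when prediction is equally good. You could wrongly conclude that there is nothing to measure.

Use ten train/test splits, giving every forest its own seed and validation subset. Order each split's mean importances and retain everything before the curve's knee. Repeat on what remains, at most five times, intersecting the ten selections after each pass.

Look first at the pass with the top median AUC. If it leaves only a few functions, go back a pass or two. Where good and poor soils are easy to tell apart, pruning can strip out informative pathways while the score holds.

Not every lab sees Gini come out ahead, so try both rankings on those same splits and compare recurrence. Then map the survivors to pathways, and check them in separate orchards before committing the season.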